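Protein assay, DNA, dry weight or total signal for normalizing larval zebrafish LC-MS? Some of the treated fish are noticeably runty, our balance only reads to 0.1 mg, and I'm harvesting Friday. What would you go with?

I'd use protein, measured on the pellet left after extraction, with the same number of larvae in every tube. It tracks the smaller fish's biomass reasonably well and costs you no extract.

For Friday, I'd do this:

1. Photograph 10 to 15 spare larvae per group for length, noting yolk size and swim bladder inflation. Keep these in individual tubes.
2. Pool 20 to 30 larvae per tube, aiming for six tubes per group. Include runts as they come, and alternate groups during harvest to balance time of day.
3. Rinse quickly, remove the water, snap freeze and store at −80 °C. Freeze two spare pools for testing the assay.
4. Homogenize in about 500 µL of cold 80% methanol with internal standards, spin, and keep the pellet.
5. Briefly air-dry it, then dissolve in 200 µL of 0.1 M NaOH with 1% SDS at 60 °C. Overdried pellets dissolve poorly and read low.
6. Run a BCA assay, neat and diluted fivefold, with BSA standards in matching buffer. Divide internal-standard-corrected areas by total protein. If groups differ greatly, match reconstitution volumes to protein instead, which also evens out ion suppression.

Pools blend runts with normal-looking fish, which can differ metabolically. For untargeted work on a sensitive instrument, one 4 to 5 dpf larva can give similar coverage. This varies between labs, so first compare a few singles with a spare pool. If filtered feature counts and your key metabolites hold up, use 8 to 12 photographed singles per group as your replicates, with a micro BCA for protein.

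Dry weight is out with your balance. A larva weighs only tens of micrograms dry, so a pool is around 1 to 2 mg, and weighing error could rival the size difference.

DNA by a fluorescent dye assay is better if you want amounts per cell or expect treatment to deplete protein specifically. However, runts may have more DNA per unit mass, and it's easiest to measure on parallel pools.

Total signal is easily skewed by a few large peaks, especially yolk lipids. For untargeted data, use probabilistic quotient normalization as your cross-check or fallback, provided most metabolites are unchanged.

No normalization removes developmental delay, and retained yolk counts as protein. If you can, collect some younger, size-matched controls too, so you can see which changes simply reflect being behind.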